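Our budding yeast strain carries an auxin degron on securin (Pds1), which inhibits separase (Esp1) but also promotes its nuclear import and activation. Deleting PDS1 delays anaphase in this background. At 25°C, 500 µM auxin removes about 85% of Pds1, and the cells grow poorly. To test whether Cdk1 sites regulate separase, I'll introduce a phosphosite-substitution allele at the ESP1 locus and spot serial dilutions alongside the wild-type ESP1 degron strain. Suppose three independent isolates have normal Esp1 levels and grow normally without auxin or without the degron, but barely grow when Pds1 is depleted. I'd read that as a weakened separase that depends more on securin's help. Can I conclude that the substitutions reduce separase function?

The spot assay reports growth, several steps downstream of separase activity. Esp1 must be made, enter the nucleus, become competent, remain inhibited until chromosomes are properly attached, and then cleave cohesin.

Normal Esp1 levels argue against a shortage of protein, and three independent isolates make an unrelated mutation unlikely. Normal growth without auxin or without the degron ties the defect to Pds1 depletion. The genetic interaction would therefore be convincing.

Next come import and activation. With only about 15% of Pds1 remaining, a weakened separase might supply too little nuclear activity. Cohesin would be cleaved late or incompletely, and growth would fail, as proposed.

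However, the Esp1 that does reach the nucleus must also be restrained, and the same depletion removes most of its inhibitor. If the substitutions increase activity or release another restraint, normal Pds1 could hold the mutant in check while the remaining 15% could not. Cohesin would be cleaved early, chromosomes would missegregate, and growth would again fail only upon depletion. Every stated control would look the same.

The anaphase delay in the deletion strain seems to favour the first explanation, but it describes wild-type Esp1 with no securin at all. Residual Pds1 might be enough to activate separase without adequately inhibiting it, or the mutant might need less help. Even the poor growth of the parental degron strain does not reveal whether cleavage is early or late.

The explanations diverge at cleavage timing, so that is the measurement needed. Release both degron strains from G1 with Pds1 already depleted, and follow Scc1 cleavage and sister separation relative to budding. Later or incomplete cleavage in the mutant would support reduced function, whereas earlier cleavage and separation would support excessive or poorly restrained activity.

Reduced function cannot be concluded from the spots. Report that the substitutions sensitize cells to Pds1 depletion, and let the time course establish the direction.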